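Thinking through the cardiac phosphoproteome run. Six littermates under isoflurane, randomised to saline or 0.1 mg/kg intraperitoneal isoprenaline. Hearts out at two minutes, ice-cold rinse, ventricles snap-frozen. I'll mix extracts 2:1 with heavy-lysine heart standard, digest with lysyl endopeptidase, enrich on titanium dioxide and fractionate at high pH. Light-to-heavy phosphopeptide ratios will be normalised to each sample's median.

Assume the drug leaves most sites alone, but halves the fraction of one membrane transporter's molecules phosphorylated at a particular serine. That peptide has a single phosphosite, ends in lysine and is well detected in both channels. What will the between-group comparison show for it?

Let's follow this peptide through the arithmetic. Lysyl endopeptidase leaves it ending in lysine, so it has a heavy partner. Suppose that its occupancy in saline hearts equals that in the standard. Mixing 2:1 gives us a light-to-heavy ratio of about 2 for saline and 1 for isoprenaline. If the standard has a different occupancy, both ratios change by the same factor, which cancels between groups.

Could titanium dioxide saturate, or fractionation lose some of the peptide? Either could happen, but we mix before digestion, and the light and heavy forms are chemically equivalent. Even losing 90% would leave their ratio intact, and we know both channels are well detected.

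Could normalisation swallow the change? Isoprenaline raises phosphorylation at many sites, but to erase a halving we would need the sample median itself to halve. With most sites unchanged, the median should move only slightly, perhaps by a few percent, and in the direction that slightly deepens our apparent decrease. It mainly removes the mixing ratio and loading errors.

Now let's compare the clocks. Phosphopeptide abundance reflects both occupancy and the amount of transporter. Phosphorylation can change in seconds, whereas membrane proteins generally turn over in hours to days, so two minutes leaves the total essentially fixed. Moving the transporter between membranes wouldn't change its amount in a whole-tissue extract. Phosphatases can act during harvest, but a brief cold rinse and snap-freezing limit that, and any similar proportional loss in both groups cancels.

We should therefore see this phosphopeptide at about half its saline level in the isoprenaline group, a log2 difference near −1, against a background centred on zero. With three animals per group, the estimate will scatter and may miss a proteome-wide significance threshold. It will reflect the relative fall in occupancy, although it won't tell us the absolute fraction phosphorylated.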